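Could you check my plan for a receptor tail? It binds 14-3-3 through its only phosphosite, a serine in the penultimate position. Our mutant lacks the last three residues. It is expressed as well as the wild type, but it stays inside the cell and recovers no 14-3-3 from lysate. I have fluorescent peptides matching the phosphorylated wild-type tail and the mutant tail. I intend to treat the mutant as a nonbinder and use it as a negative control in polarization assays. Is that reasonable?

A lysate pull-down gives a signal when the cell has phosphorylated the tail and 14-3-3 then holds on to it. A blank can mislead when a deletion removes only the residue after the serine. Phosphorylation and affinity can then both fall moderately, so the mutant looks dead although its synthetic phosphopeptide still binds.

Your deletion takes three residues, including the serine itself. There is no site left to phosphorylate and no reason to expect retained binding, so go ahead as planned.

1. Hold each labelled peptide at about 10 nM and titrate 14-3-3 from 1 nM to about 100 µM, starting with a strong isoform such as gamma.
2. Include the unphosphorylated full-length peptide as the usual check on phosphate dependence.
3. Fit the wild-type curve to signal = baseline + amplitude × P/(Kd + P), where P is the protein concentration, and add points near the fitted Kd.

If the mutant trace is flat, report no detectable binding over the tested range. Loss of the site adequately explains your pull-down.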